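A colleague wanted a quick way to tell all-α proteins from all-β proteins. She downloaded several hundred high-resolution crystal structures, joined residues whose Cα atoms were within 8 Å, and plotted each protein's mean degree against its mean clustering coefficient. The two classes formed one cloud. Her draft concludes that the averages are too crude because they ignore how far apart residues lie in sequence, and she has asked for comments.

Sweep the cutoff before blaming the averages. At 8 Å, both classes are rich in triangles. Near 5.5 Å the same averages separate them, probably because helices still close triangles while sheets close few. By 5.0 Å, little beyond the backbone remains and that separation collapses.

Rebuild the networks from 5.0 to 8.5 Å, keeping chain neighbours and taking 0.1 Å steps below 6 Å. Fit a logistic regression on both averages at each distance, choose the distance using training proteins, and test on held-out families. Report each class's accuracy and the width of the working range.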